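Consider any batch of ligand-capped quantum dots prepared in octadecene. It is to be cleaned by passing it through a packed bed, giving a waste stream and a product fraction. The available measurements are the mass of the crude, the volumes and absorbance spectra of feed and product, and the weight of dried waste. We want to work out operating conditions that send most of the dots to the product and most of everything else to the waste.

Two balances describe the outcome. Absorbance times volume tracks dot quantity, so recovery = (A × V of product)/(A × V of feed), with A the dilution-corrected first-exciton peak. Extracted oil and ligands remain when the waste solvent evaporates, so removal = residue mass/crude mass, after drying overnight at 100 °C.

High recovery requires something to hold the dots while impurities leave. Ethanol precipitation seems natural, but a centrifuge collects agglomerates by force, whereas a bed needs adhesion that they lack. What can adhere is the oil, helped by oleylamine. It follows that the loading solvent must preserve the oil as a second liquid. Methanol does so, and a solvent that fully dissolves the crude cannot work this way.

High removal then requires extracting that film. Ethanol mixes more readily with oil and ligands, so it is valuable briefly, after capture and methanol washing.

These requirements give the procedure.

1. Establish wetting by shaking crude, beads and candidate solvents under ultraviolet light. Accept luminous beads, and reject free flocs or droplets.
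2. Provide surface by packing 70–110 μm nonporous glass beads with an octadecyl silane coating.
3. Set the wash scale, VE, as the volume recovering 99.5% of a dye pulse's integrated signal.
4. Equilibrate in methanol and co-feed crude with methanol, initially 2 mL of crude per 24 mL column, at 10 mL/min or less. Confine fluorescence to three quarters of the bed. Leakage calls for checking wetting and loading less.
5. Extract with approximately 2 VE of methanol.
6. Extract with approximately 0.5 VE of ethanol, or less if dots emerge.
7. Dissolve the film in hexane, collecting while the effluent fluoresces.

Both balances should come to very roughly four fifths. That estimate has narrow support, limited to one CdSe/ZnS formulation, so calculate your own, adding quantum yield and gas chromatography of residual ligands.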